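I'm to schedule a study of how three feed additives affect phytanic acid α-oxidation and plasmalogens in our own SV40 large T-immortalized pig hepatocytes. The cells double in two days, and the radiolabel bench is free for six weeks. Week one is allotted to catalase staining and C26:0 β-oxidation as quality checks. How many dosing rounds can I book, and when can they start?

The start date hangs on those checks, and they test different machinery from the machinery I'll be studying. Cells can lose one pathway and keep its neighbour, so they could pass and still be useless to me.

Both my endpoints need enzymes imported through peroxisomal targeting signal 2 (PTS2), whereas catalase uses PTS1. Without PTS2 import, I'd spend five weeks measuring near the floor and might call all three additives inert.

That trap exists in the human hepatocyte line IHH. It lacks the PTS2 receptor PEX7 and is markedly deficient in both endpoints, yet passes both of my checks. Our line was immortalized independently, so I can't assume it shares the defect. I simply have no test planned that would tell me.

I'll add thiolase staining to week one, with HepG2 as the import control, and blot thiolase and alkyl-DHAP synthase using antibodies that recognise the pig proteins. Working import should give thiolase puncta and the smaller, cleaved forms. Week two goes to baseline α-oxidation and plasmalogens. For the latter my reference will be control skin fibroblasts, because HepG2 can be very low. I'll pencil in four weekly rounds from week three, and confirm them once import and baselines hold up.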